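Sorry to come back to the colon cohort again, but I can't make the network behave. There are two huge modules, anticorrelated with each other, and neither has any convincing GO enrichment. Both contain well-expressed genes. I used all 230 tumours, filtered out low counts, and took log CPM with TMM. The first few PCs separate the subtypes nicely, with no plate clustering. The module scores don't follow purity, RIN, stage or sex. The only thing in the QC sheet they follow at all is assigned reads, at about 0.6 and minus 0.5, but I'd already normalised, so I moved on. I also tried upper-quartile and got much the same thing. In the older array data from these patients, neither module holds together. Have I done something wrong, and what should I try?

Your processing is reasonable, but my best bet is leftover dependence on library size. Many genes' counts, even well-expressed ones, aren't proportional to it, and TMM and upper-quartile both apply one scaling factor per sample. Genes that rise faster still track depth afterwards, while flatter genes run against it. That can produce two opposing modules with no shared function, which vanish on arrays, even when the leading PCs look clean.

First, calculate each normalised gene's Spearman correlation with log library size, taken from the filtered raw counts. Without dependence, about 95% should lie within ±0.13 for 230 tumours. I'd expect your modules to sit in opposite tails.

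Library size may be standing in for other technical differences, so I'd also check three things.

1. GC or length bias from library preparation. Plot module membership against both. If the modules separate, correct with cqn or EDASeq.
2. Differences in complexity or in intronic, genomic or ribosomal content. Compare the scores with duplication, those read fractions, and percentage assigned. Drop clear failures and adjust for the metric responsible.
3. Low counts distorting log CPM. Thin your deepest libraries to match the shallow ones and recalculate their scores using the original gene weights. If they move towards the shallow samples, or the hubs are weakly expressed, filter harder and use a variance-stabilising transformation. Unchanged scores don't exclude the dependence above.

For the next network, regress log library size and any implicated metric out of each gene's log expression, using covariates in limma's removeBatchEffect. Check first that they aren't confounded with subtype, or you'll erase biology too. Rebuild as a signed network with biweight midcorrelation, and choose the soft threshold afresh.

If the modules persist, try sva protecting subtype, or RUV-III on log raw counts. For its pseudo-replicates, average the three largest and three smallest libraries separately within each subtype and plate group of at least 12 samples. Start with housekeeping genes as controls and remove the fewest factors that clear the dependence.

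Avoid simply removing the top PCs, since yours carry the subtypes. You'll know it has worked when genes stop tracking library size, the giant modules break up, familiar ones such as proliferation and stroma remain, and agreement with the arrays improves.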